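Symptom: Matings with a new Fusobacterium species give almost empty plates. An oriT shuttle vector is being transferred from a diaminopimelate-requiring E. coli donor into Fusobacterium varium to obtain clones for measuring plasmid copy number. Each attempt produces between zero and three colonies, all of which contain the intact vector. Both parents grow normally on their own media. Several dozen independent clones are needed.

Likely cause: The vector works, but transfer is rare. In the related F. animalis, 10^-8 to 10^-7 transconjugants per untreated recipient is normal.

Remedy: Try ethanol first. Hold washed recipients in 12% (vol/vol) ethanol for 15 minutes, wash again so that the donor is not exposed, and mate as usual. In F. animalis this can improve efficiency about fourfold, whereas the familiar 42°C shock may add nothing.

That guidance rests on a single strain, and the helpful stress differs among organisms. Divide several independent cultures into ethanol, heat and untreated portions before adopting it. Take viable counts before and after treatment, and judge total colonies per mating alongside colonies per recipient, since cell death can inflate the ratio. Use less ethanol or a shorter exposure if survival is poor.

Then increase the scale. Divide the number of clones wanted by your measured efficiency. At 10^-8, forty clones require about four billion recipients, plus a margin because some colonies will be siblings.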